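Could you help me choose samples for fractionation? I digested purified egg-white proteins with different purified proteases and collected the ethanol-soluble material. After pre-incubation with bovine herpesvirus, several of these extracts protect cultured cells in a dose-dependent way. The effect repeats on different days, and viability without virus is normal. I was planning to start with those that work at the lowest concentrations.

Go ahead with that plan. With leaf extracts, traces of chlorophyll-derived pheophorbide A can explain all protection against enveloped viruses, even in darkness. There you would quantify it and favor extracts outperforming the matching dose of pure pigment. Findings vary among labs, so test that locally if you ever use leaves. Purified egg proteins contain no chlorophyll, however, so your samples need no such adjustment. Rank by potency at non-toxic doses, include an enzyme-only blank, fractionate the leaders, and retest each fraction for protection and viability.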